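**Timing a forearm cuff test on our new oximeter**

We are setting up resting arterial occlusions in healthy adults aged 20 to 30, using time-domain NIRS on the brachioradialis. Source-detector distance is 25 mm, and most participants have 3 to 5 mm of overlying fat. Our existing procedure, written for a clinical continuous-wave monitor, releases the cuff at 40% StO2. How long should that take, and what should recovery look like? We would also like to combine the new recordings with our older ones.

**Best answer:** Probably over seven minutes, so switch to a fixed duration. Desaturation rate depends heavily on the device. A clinical continuous-wave monitor can lose around 11 points a minute where a time-domain system loses about 4. Reasoning from muscle oxygen consumption, or from deeper sensing, can likewise give you far too steep a prediction. Scattering assumptions in continuous-wave devices and the inclusion of skin and fat in bulk time-domain fits might both contribute, but the cause is unsettled.

1. Take your expectations from a matching instrument, geometry and muscle. This matters most. For yours, use a baseline around 70% and an initial fall of 4 points per minute, with about half of people between 3 and 5.

2. Calculate minimum = baseline − rate × duration. A three-minute cuff gives roughly 58% if the slope persists. After release, expect a rise of about 1 point per second and then an overshoot.

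3. Pilot any inherited threshold. Yours needs (70 − 40) / 4 = 7.5 minutes even with no flattening.

4. Keep to one muscle and log fat thickness, since palmaris longus can fall nearly a point per minute faster. In your pilot, fit desaturation over the first 60 seconds and reoxygenation from release until the trace crosses baseline, then update your expectations.

5. Verify each occlusion by loss of the finger pulse or blood flow signal. A gentle decline alone does not show that the cuff leaked.

6. Before merging datasets, record with both devices in the same people and plot their difference against their mean across the whole test. Similar baselines and a small average bias can conceal large saturation-dependent disagreement, which no constant offset will fix. Check for clipping too, because a 15–95% reporting range can distort the minimum and overshoot area.

These planning values have a narrow basis. They don't tell you which device is more accurate or that every continuous-wave model reads steeper. Exercise, other sites, wider spacing and layered fits all need their own references.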